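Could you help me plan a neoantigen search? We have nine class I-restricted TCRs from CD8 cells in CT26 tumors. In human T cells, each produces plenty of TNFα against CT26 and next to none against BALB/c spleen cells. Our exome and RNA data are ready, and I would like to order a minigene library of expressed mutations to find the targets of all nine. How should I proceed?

A mutation-only library assumes that these receptors ignore normal cells, which your data have not yet shown. TNFα can stay near baseline on spleen cells even when CD107a, a degranulation marker, is plainly positive, probably because sparse antigen triggers granule release more readily than cytokine synthesis. You could spend months seeking a mutation for a TCR that sees an ordinary self-peptide. Sort the nine by CD107a before ordering.

First, equip the effectors with mouse CD8α and CD8β, as human CD8 gives little help on mouse MHC. Run the nine and several irrelevant receptors against medium, CT26, and dye-labeled fresh and cultured splenocytes. Include a known TCR with its peptide diluted stepwise on splenocytes to establish both detection limits. This matters because support for CD107a's advantage is still narrow and qualitative.

Second, have fluorescent anti-human CD107a present from the start to catch its fleeting exposure. Add brefeldin A plus monensin at one hour. At five hours, stain for viability, human and mouse CD8, mouse TCRβ and intracellular human TNFα. Analyze live, dye-negative human cells expressing both receptor and mouse coreceptor.

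Third, score each marker against its own background, whichever is higher of medium alone or irrelevant receptors on the same targets. A reproducible excess of three negative-control standard deviations on splenocytes means self-reactivity, even if only CD107a shows it. Leave your TNFα fold-change rule aside, and verify weak signals with class I blockade.

Then screen the mutation library with receptors negative by both markers, provided the controls worked, and check each hit against its wild-type counterpart. Their specificity remains provisional because other tissues are untested. Send spleen-reactive receptors to a search that includes unmutated proteins. Also try unrelated BALB/c tumors. Recognition there suggests a shared antigen, but cannot distinguish a retroviral product from a normal self-protein.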